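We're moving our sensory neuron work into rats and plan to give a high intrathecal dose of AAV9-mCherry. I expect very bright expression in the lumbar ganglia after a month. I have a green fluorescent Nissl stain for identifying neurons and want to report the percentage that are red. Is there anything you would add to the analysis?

I would check for neurons your stain misses. In mouse sensory ganglia after high-dose intrathecal AAV9-GFP, some intensely fluorescent neurons lack Nissl staining, which can lower the counted percentage, and satellite cell nodules replace some neurons. That isn't established for rats or mCherry, but don't assume they are exempt.

Why would the stain disappear? Nissl dyes mainly label ribosomal RNA, so GFP overexpression might be disrupting protein synthesis. Alternatively, an immune or toxic response to GFP or the vector preparation might injure the cells. Both are only possibilities, and your plan is the same under either.

Outline on Nissl as intended. In unsaturated images of the reddest ganglia, count mCherry-positive, Nissl-negative neurons with visible nuclei, and add them to your numerator and denominator. Stay with Nissl alone if the conclusion survives. If not, try searching all samples and report both results, as this unvalidated correction could favor red cells.

Finally, score hematoxylin and eosin sections blind for mononuclear infiltrates and neuron-replacing nodules. If the rats have lesions, express transduction relative to surviving neurons.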